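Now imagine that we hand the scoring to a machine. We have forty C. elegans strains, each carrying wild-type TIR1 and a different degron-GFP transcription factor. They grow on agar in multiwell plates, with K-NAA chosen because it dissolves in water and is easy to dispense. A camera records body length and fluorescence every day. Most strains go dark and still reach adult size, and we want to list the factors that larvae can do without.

Retest every negative or weak strain on each auxin separately, IAA and K-NAA, at 4 mM. Pair the IAA wells with matched ethanol wells, which means 1% from a 400 mM stock, and pair the K-NAA wells with plain agar. The TIR1-only parent gets all four treatments too.

Why bother, when the camera saw the signal vanish? Because a strain can lose its GFP on both compounds, yet stop growing on only one. Neither compound always wins, and the speed of fading won't pick the winner. Nor will your positive control, which shows only that the wells work. We know this from very few proteins, so your retest is how you learn whether it affects your collection.

Follow at least 100 synchronized animals per condition through day four, and look at adult gonads yourself, because length won't reveal those defects. Repeatable arrest on either auxin, with healthy controls, is a hit. Normal development with verified depletion on both earns the label "no requirement detected."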